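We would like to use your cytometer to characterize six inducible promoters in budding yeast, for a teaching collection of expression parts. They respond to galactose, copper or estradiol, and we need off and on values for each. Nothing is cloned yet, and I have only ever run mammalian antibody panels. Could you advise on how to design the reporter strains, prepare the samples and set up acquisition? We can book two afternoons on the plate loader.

I would put each promoter upstream of the same fluorescent protein, such as yeast-optimized mNeonGreen, with the same terminator, integrated in single copy at one locus. Plasmids add copy-number noise. Leave off any degron, since it hides weak leak.

1. Keep three verified clones each, plus nonfluorescent and constitutive controls. Use a GAL2-positive host with the matching transcription factor for estradiol, such as Z3EV.
2. Grow in synthetic medium, since YPD fluoresces. Use 2% raffinose for galactose promoters and glucose for the others, with copper-free nitrogen base for the lowest copper baseline. Measure galactose promoters in glucose too, and list both off values. Glucose repression masks leak, and a weakened promoter such as GALL can leak more in raffinose than full-length GAL1.
3. Induce at OD600 0.1 for four to six hours with 2% galactose, 100 µM copper sulfate or 100 nM estradiol, alongside vehicle controls.
4. Dilute to about OD600 0.1 in PBS, sonicate briefly if clumpy, and run live with plate mixing. No staining or compensation is needed.
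5. Use 488 nm excitation and a roughly 530/30 filter. Set scatter to log and lower the threshold, since yeast are small. Keep both blank and brightest samples on scale, then collect 20,000 singlets.
6. Subtract the background of nonfluorescent cells grown in the same medium. Report medians relative to fully induced GAL1, plus histograms, as induction can be bimodal. Flag off values indistinguishable from the blank.

Allow about a month for strains before booking. Use the first afternoon for settings and dose ranges and the second for replicates, with calibration beads on both and wash wells after bright samples.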